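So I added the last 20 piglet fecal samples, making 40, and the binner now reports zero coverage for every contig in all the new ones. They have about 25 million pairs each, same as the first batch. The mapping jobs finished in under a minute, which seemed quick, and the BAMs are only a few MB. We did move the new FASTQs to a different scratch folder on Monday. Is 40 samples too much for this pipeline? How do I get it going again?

Forty samples is fine. Most likely the mapping jobs still point to the old FASTQ folder, found no reads, and wrote BAMs containing only headers.

- Run samtools flagstat on one new BAM and read its mapping log. Zero reads and a missing file error confirm it, so update the sample sheet and any symlinks.
- If the paths are right, check that compute nodes can read the new scratch folder, and check file sizes and gzip -t for an incomplete move. Recopy any damaged files.

Delete the 20 bad BAMs and the depth table so the pipeline doesn't reuse them. Test one sample against the same assembly as the first batch, expecting about 50 million reads, then map the rest and rebin. Adding set -euo pipefail to the script helps stop silent failures.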